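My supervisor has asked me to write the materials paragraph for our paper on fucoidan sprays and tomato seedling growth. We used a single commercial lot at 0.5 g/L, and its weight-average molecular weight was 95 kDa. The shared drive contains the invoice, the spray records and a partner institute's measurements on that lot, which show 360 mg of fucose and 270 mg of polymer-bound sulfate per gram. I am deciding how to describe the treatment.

I can simply call it fucoidan. I would have to mark its identity as unverified if I had just the invoice and the 95 kDa value, because even a product without detectable fucoidan can appear to have a sensible molecular weight. However, our partners found substantial fucose and bound sulfate in the lot we sprayed, so further analysis is unnecessary. I will write that seedlings received fucoidan at 0.5 g/L, give the supplier, lot, composition and size, and credit the institute for its measurements.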